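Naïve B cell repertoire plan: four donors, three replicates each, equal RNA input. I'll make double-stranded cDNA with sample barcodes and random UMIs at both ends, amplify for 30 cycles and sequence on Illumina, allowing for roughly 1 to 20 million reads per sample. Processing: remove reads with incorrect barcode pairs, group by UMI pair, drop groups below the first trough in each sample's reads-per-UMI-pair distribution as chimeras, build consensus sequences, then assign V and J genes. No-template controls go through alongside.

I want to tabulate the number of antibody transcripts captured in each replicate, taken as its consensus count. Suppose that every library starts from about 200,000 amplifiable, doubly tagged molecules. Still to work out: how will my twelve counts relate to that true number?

Each genuine molecule gives one consensus only if its UMI pair collects enough reads to clear the cutoff. With 200,000 molecules, 20 million reads gives about 100 reads each, whereas 1 million gives about five, before losses to wrong barcodes and chimeras. Thirty PCR cycles will spread family sizes widely around those means.

Will the filter discard real molecules? Chimeras mostly have one or two reads. At 100 reads per molecule, the genuine peak sits well above them and cutting at the trough costs little. At five, the distributions overlap. Even with perfectly even amplification, about 12% of real molecules would get two reads or fewer, and about 27% would get three or fewer. With uneven amplification and read losses, roughly a third to a half could go. Setting the trough per sample cannot separate overlapping groups, and there may be no clear trough at all.

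My twelve counts will therefore track sequencing depth despite identical inputs. Deep libraries should approach 200,000, while those near 1 million reads will fall well short, perhaps around 100,000 to 140,000 as a rough estimate. Downsampling to equal depth would make them comparable but still too low. To tabulate transcripts captured, I'll top up each library to roughly 5 to 10 million reads or more and confirm by subsampling that its count has plateaued. Any count still rising goes in as a lower bound.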